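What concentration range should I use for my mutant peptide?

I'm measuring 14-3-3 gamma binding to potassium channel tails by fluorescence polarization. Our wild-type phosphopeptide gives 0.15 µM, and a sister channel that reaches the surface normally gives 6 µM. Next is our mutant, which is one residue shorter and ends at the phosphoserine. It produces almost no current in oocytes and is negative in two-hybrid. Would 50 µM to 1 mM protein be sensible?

Best answer: You would probably be near saturation in your first well. Budget for a 3- to 25-fold loss relative to wild type, or roughly 0.5 to 4 µM. Yes, that would beat your functional sister channel. Evidence for the range is limited, so keep the pilot broad.

Oocytes and yeast have to phosphorylate the tail themselves, and your deletion may make it a poorer substrate. Occupancy there is about f × P/(Kd + P), where f is the fraction phosphorylated and P is excess 14-3-3. Moderate damage to both factors looks like a knockout. Your peptide arrives fully phosphorylated.

Use 10 nM labelled peptide, cover 1 nM to 100 µM gamma, and include unphosphorylated peptide. Fit signal = baseline + amplitude × P/(Kd + P), then cluster points around Kd.

Also compare the tails in a short kinase assay, and measure f on phosphate-affinity gels with phosphatase and serine-to-alanine controls. If your mutant binds as well as the sister tail, look to phosphorylation and COPI retrieval to explain the missing current.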